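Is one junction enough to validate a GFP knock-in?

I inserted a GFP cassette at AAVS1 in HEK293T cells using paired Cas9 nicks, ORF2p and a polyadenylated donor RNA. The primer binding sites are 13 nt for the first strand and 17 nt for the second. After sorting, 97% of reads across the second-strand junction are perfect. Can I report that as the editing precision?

No, because the first-strand junction is the error-prone one, and yours could be only about half clean. ORF2p prefers poly(A) and tolerates primer mismatches, so it apparently starts on the tail, adding unwanted bases while GFP still works. Sequence that junction and report its indel-free reads divided by all its quality-passing reads. If it is poor, extend both sites to about 30 nt, which can give roughly 80% clean reads at similar efficiency. Going to 50 nt lowers efficiency. Evidence across loci is thin, so recheck both ends afterward.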